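When does a neuronal stain stop meaning neurons? I've been reading about retinal explants, where βIII-tubulin area serves as a measure of axon regrowth. After the blood supply has been interrupted, more glia migrate out, and some take the stain too, making regeneration look better than it is.

Then there is Aldh1l1-CreERT2, the mouse "astrocyte" deletion line, which can also lower a target protein in tongue nerves, where Schwann cells express Aldh1l1. Injury exposes the sharing in one case and a change of tissue in the other. Either way, the marker's reputation outran its testing.

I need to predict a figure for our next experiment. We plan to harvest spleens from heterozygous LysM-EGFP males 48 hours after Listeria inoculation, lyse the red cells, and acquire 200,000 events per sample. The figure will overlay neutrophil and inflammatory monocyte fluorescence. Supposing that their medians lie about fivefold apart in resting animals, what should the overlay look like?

My instinct is to keep the gap and broaden the peaks, but that extends a marker's selectivity to a new state, where other cells may express it equally. Infection corresponds to the retinal injury, and high EGFP to the supposedly exclusive label. An old threshold could then overcount neutrophils. Unlike in my reading, it could also undercount them, since new recruits might be dim.

Analogy can't give me the size of the shift. The particular fact, though the evidence is limited and qualitative, is that established splenic Listeria infection leaves both populations similarly bright. I'll predict largely overlapping histograms and a ratio near one. I'll build the overlay from CD11b-positive cells, split into Ly6G-positive, Ly6C-intermediate and Ly6G-negative, Ly6C-high groups, with uninfected spleens at identical settings to reveal which peak moved.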